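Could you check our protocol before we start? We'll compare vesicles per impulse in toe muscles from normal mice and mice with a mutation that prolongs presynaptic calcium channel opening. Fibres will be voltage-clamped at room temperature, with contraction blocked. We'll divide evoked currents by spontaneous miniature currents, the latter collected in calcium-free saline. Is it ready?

Most reviewers would ask about twitching dislodging the electrodes, but you've blocked contraction.

My concern is the assumption of one unit per detected event. Units that come joined get counted once, with their signals pooled. Candida yeast that fail to separate after division do this in a cytometer, appearing as fewer, brighter cells.

Vesicles released together would likewise enlarge your minis and make mutant release look too low. I can't say that this happens in your mice. In flies with overactive channels, though, minis remain inflated, probably in this way, after calcium removal or tetrodotoxin has abolished the giants.

Add a pilot. Stimulating well above threshold, reduce calcium separately in each genotype until about 80% of trials fail. Histogram about 100 successes and take the first peak above the failures as quantal size. Keep your protocol if the minis match it, and otherwise use the peak as your denominator.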